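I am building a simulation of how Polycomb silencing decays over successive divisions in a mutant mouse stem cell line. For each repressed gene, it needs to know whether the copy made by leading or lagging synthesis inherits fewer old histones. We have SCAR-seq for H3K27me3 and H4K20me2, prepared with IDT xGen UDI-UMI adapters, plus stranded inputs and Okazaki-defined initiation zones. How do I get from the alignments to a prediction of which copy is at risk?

A quick analysis would probably name the better-supplied copy as the vulnerable one at every gene. The familiar score, (F − R)/(F + R), assumes that forward and reverse read 1 signals represent the same nascent strands. Your adapters are reported to give the complementary readout, placing nascent forward molecules in R. Nothing in the simulation would reveal the mistake, so I would work in this order.

1. Define partition as **P = (R − F)/(R + F)**, using the original read 1 orientations. Make sure no upstream script has exchanged them, because two flips cancel.
2. Anchor the direction with H4K20me2 from MCM2-2A cells, prepared and analysed just like your samples. It should show strong leading bias. If it shows lagging bias, reverse your sign. This matters because the adapter claim comes from a methods note that offers no mechanism or direct test. Agreement between your two marks cannot settle it, as both would invert together.
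3. Bin each strand at 1 kb, convert to counts per million, and take a running mean extending 30 bins each way.
4. Subtract the matching input strand by strand, set negatives to zero, and remove bins with both strands below 0.3 counts per million.
5. Average P around initiation zones. A change from negative on the left to positive on the right means that the leading copy gets more old histones. The mirror image means that the lagging copy does.
6. Give the simulation the other copy as the depleted one. Use local fork direction to place it at each gene: where forks travel rightward, the leading copy carries the nascent forward strand, and where they travel leftward, it carries the nascent reverse strand.

P supplies only the relative shares of the two sisters. If your model also needs the total amount recycled, measure the parental marks by spike-in-normalised ChOR-seq.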